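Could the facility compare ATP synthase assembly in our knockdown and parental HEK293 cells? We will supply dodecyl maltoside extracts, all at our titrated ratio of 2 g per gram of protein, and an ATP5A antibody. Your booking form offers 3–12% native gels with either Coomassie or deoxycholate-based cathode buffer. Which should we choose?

Unequal solubilisation is the usual concern, but your matched, titrated ratio covers that. We would look instead at the separation, throughout which the association you are counting has to hold. Procedures can undo delicate contacts, making them seem never to have formed. In yeast, for instance, RNA–DNA hybrids at newly activated genes can be missed in purified DNA while a control gene reads well, probably because they fall apart during preparation.

Your delicate contact joins the F1 head to the Fo membrane sector, and Coomassie G-250 is known to break it in some samples. Released F1 resembles an assembly intermediate, so you would underestimate assembly and might blame the knockdown.

Please book the second option, high-resolution clear-native PAGE. Add one-tenth volume each of 50% glycerol and 0.1% Ponceau S to your extracts, and avoid any loading buffer containing Coomassie. We will run 5–10 µg per lane at 4°C, with 0.05% deoxycholate and 0.02% dodecyl maltoside supplying the charge. On this gel, your parental cells should show little or no free F1.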